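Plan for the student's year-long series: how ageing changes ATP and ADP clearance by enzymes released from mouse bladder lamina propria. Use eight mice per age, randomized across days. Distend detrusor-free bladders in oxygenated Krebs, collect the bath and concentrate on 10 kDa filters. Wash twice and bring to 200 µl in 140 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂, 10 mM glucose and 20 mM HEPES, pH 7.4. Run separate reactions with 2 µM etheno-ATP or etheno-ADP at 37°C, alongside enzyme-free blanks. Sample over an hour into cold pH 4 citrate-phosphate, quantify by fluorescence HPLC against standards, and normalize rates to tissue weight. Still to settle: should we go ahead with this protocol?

The measured rates will describe ageing only if the released enzymes remain active through collection and assay. Loss through the filter is unlikely, because the relevant nucleotidases are far larger than 10 kDa. Etheno nucleotides may be handled somewhat differently from native ones, but they are reasonable substrates for a comparison between ages. Cold pH 4 buffer should greatly slow the enzymes without appreciably hydrolysing ATP, and the blanks cover spontaneous breakdown.

The reaction buffer is more troubling, since it contains 5 mM EGTA and no calcium. EGTA binds magnesium weakly, so, as a rough estimate, half or more of the magnesium should remain free. NTPDases can use either calcium or magnesium and should retain activity, although their rates and relative preference for ATP and ADP may shift.

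However, the bath is likely to contain a mixture of enzymes. ENPP family members and alkaline phosphatase can also degrade these nucleotides, and both depend on catalytic zinc, as does CD73, which converts AMP to adenosine. EGTA binds zinc very tightly. Two washes followed by an hour at 37°C could therefore inhibit these enzymes, and magnesium would not substitute at their zinc sites.

The resulting bias would be easy to miss. Surviving NTPDase activity could give convincing decay curves, while the blanks and standards would look normal. If ageing changes the enzyme mixture, the assay could understate or distort that change, and neither randomization nor normalization to tissue weight would recover it. Nothing in the stated aim requires calcium-free conditions.

The series should go ahead after one change: replace the EGTA in the wash and reaction buffer with calcium chloride at the concentration used in the Krebs solution. It is quite likely that the present buffer would misrepresent physiological clearance, although the size of the error depends on which enzymes are released at each age.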